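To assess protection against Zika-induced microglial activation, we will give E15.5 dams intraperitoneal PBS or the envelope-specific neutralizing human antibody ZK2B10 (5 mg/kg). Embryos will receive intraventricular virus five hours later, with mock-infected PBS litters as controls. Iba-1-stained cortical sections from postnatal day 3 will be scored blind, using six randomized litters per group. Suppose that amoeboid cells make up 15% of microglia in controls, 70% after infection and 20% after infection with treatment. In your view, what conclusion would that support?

ZK2B10 binds the Zika envelope protein and prevents virus from infecting cells. Human IgG given to a mouse dam reaches the fetuses through the neonatal Fc receptor, and transfer is efficient in late gestation. Antibody should therefore be arriving when the virus is injected and remain available as infection spreads over the following days. Microglia retract their processes and become amoeboid in response to infection and dying cells, so limiting infection should leave more of them ramified at postnatal day 3, about a week later.

The design has no group given antibody without virus, which raises the question of whether the antibody could change microglial shape by itself. To explain this result, it would have to keep most microglia ramified in a brain with an unchecked infection. That is implausible. Its target is a viral protein, the dose is modest, and only a small fraction of circulating IgG enters brain tissue. Microglia do carry Fc receptors, but engagement by antibody-coated virus would tend to activate them, making protection look weaker. An antibody-only group is therefore unlikely to change the interpretation.

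The comparison is otherwise well controlled. Mock infection accounts for the needle injury, and the 15% baseline accounts for the amoeboid cells normally present in neonatal cortex. Scoring is blind, and randomizing litters is appropriate because treatment is given to the dam. With six litters per group as the units of analysis, a difference of 50 percentage points should stand well clear of ordinary variation.

The result supports the conclusion that maternal pretreatment with ZK2B10 largely prevents Zika-induced microglial activation in the offspring's cortex, as judged by morphology. Infection raises the amoeboid fraction by 55 points without treatment and by only 5 with it, so roughly 90% of the increase is prevented.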